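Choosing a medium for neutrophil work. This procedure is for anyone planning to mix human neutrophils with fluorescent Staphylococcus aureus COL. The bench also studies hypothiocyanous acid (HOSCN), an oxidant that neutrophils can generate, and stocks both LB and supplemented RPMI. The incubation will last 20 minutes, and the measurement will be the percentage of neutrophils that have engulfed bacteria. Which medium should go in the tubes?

Most people would reach for RPMI, and here they are right.

1. Identify the readout, because it decides the medium. RPMI causes trouble when HOSCN must stall growth: even 250 µM gives no notable delay there, whereas about 135–250 µM gives one to two hours in LB. Counting engulfment requires no such stall.
2. Include the usual control for surface-bound bacteria, so that attachment is not scored as uptake.
3. Suspend the neutrophils in RPMI, because it keeps them healthy, and run the assay as planned.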